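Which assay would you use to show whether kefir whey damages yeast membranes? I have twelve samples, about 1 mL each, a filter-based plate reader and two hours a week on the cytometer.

I'd use propidium iodide on the cytometer. It measures membrane damage cell by cell, needs little sample and copes with cloudy, fluorescent whey better than a plate reader.

Spin and filter the whey through a low-binding 0.22 µm membrane to remove kefir's own microbes, then adjust half to about pH 6. Mix 100 µL of native or adjusted whey with 100 µL of log-phase yeast at two million cells per mL. Incubate for two hours at 30 °C, wash into PBS and stain with 2 to 5 µg/mL PI for ten minutes in the dark. Collect 10,000 yeast events, gating generously because dead cells shrink.

Include untreated yeast, heat-killed yeast (70 °C for 15 minutes), a mixture of the two, and unfermented whey brought to the same pH with lactic acid. That last control shows whether kefir does more than acidify. With everything stained beforehand, roughly 30 tubes fit in one slot, and you have enough for three independent runs if you freeze aliquots.

Spot dilutions on YPD too, since killing without PI uptake suggests another mechanism. If neither changes, try overnight exposure. For a time course, SYTOX Green in the plate reader with fluorescein filters is the better choice, though it needs whey-plus-dye blanks because riboflavin and free DNA add background.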